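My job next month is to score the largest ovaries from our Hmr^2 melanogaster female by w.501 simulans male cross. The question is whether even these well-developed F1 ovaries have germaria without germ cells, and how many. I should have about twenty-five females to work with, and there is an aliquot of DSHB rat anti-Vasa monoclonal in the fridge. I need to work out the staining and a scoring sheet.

First I need to obtain an anti-Vasa that sees both species' proteins and confirm it on melanogaster and simulans germaria. The aliquot in the fridge cannot tell me that a germarium is empty. In these hybrids it misses everything in the germline from the stem cells through stage 3. Large ovaries would make that easy to overlook, because their older chambers would stain and I would trust the slide.

I will use a cross-reactive rabbit polyclonal at 1:500, after fixing for 30 minutes in 3.7% formaldehyde. I will set the confocal on hybrid germaria. Adding alpha-spectrin will let me recognize early germ cells by their spectrosomes and fusomes, and Traffic jam will show which cells are somatic.

I should still expect a majority of empty germaria, even in these best ovaries. That loss is real, and what I am trying to get right is the size of the occupied minority. My sheet will list occupied and total germaria for each female, and every empty call will come from the validated polyclonal.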